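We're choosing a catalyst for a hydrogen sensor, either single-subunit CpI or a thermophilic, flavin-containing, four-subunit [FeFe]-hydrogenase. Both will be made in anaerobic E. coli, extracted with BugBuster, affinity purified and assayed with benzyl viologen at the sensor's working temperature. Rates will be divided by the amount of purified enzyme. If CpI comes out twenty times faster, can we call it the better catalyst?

Unequal expression is the usual objection, but normalising to purified enzyme removes it.

The weaker assumption is that identical handling is neutral. When two proteins withstand a preparation differently, their ranking partly measures survival, because inactive molecules still count as protein.

CpI stays highly active after BugBuster. A four-subunit hydrogenase, however, can be some fortyfold less active after lysis with another cocktail, B-PER, than after sonication. The cause is unknown, so harm from BugBuster is only a suspicion, but a loss that large would reverse your ranking and make you discard the better candidate.

Split a pellet of the complex and compare detergent with sonication, including 1 mM DTT and 2 mM FMN in both halves. Sonicate in 5-second bursts at 20% amplitude, below 10 °C. Don't let aeration deter you, since active enzyme is recoverable using nitrogen-saturated buffer and argon flushing. Give CpI fresh dithionite, without which it reportedly decays faster, and test the complex with and without it. Then rank the enzymes using each one's most active preparation.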